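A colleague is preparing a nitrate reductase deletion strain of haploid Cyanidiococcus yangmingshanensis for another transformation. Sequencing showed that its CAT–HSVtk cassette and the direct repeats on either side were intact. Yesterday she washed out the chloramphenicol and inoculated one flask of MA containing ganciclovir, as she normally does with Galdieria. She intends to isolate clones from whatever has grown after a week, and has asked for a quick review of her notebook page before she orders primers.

Restart the selection with 5-fluoro-2′-deoxyuridine (5-FdU) at 10 µg/mL in place of ganciclovir. Her habit is sound for Galdieria, but sharing the HSVtk gene does not guarantee that two genera respond to the same drug. Cyanidiococcus carrying the fusion goes on dividing in ganciclovir with only a slight check. A green flask next week would therefore say little about excision, and she could screen many clones without finding a recombinant. With 5-FdU, the kinase makes 5-FdUMP, which shuts down thymidylate synthase and kills the carriers.

The revised page should read as follows.

1. Obtain 5-FdU, whose other name is floxuridine. Check the label, as 5-fluorouracil and 5-fluoroorotic acid are different compounds.
2. Transfer cells from the original stock into acidic liquid MA containing 10 µg/mL 5-FdU and no chloramphenicol. A 50 mL culture takes 0.5 mg.
3. Alongside it, start untreated mutant, treated wild type and untreated wild type. These distinguish marker-dependent killing from general toxicity or a poor inoculum.
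4. If this strain or medium is new to the drug, include 5 and 20 µg/mL for both strains. The evidence for the dose and schedule is limited to a single haploid background.
5. After seven days, proceed with a dose that leaves wild type alive and the mutant mostly dead. If growth is only slowed throughout the series, try a different HSVtk substrate before rebuilding the construct.
6. Label the dying culture "Do not discard" and continue incubating. The few cells that have lost the marker need until roughly day 21 to become visible growth.
7. Clone that growth and genotype it with two primer pairs, one spanning the locus and one inside the cassette.
8. Require restored chloramphenicol sensitivity before the next transformation, since survival alone could reflect an inactivated HSVtk.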